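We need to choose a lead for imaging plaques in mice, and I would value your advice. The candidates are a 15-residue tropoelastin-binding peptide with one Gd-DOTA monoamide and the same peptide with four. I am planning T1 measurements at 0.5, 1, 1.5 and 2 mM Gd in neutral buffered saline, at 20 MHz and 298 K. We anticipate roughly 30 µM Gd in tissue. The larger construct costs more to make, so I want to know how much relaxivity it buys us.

Extend your series downward, because the range you propose will undersell the larger construct. The single-chelate peptide has about twice the r1 at 2 mM that it has at 20 µM, whereas the four-chelate version stays level. Per Gd, the single-chelate probe wins when concentrated and loses when dilute. Per molecule, the larger probe's advantage at the top of that range is only about half its advantage at the bottom. Slopes from your planned tubes would hide this.

First, assay both stocks for Gd. Prepare each at 0.02, 0.2 and 2 mM Gd, and add 0.03 mM to match your expected tissue level. Dilute plain Gd-DOTA in the same way and set aside several buffer blanks.

Second, measure every T1 in triplicate. Give the weak samples and blanks particular attention, since a 1% uncertainty in their rates becomes something like 5% in relaxivity.

Third, calculate [1/T1(sample) − 1/T1(buffer)]/c for each tube, using seconds and mM Gd. This is r1 at that concentration.

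Fourth, inspect the Gd-DOTA values. If they trend along with the probe, sort out the blank or dilutions before continuing. A climb in the peptide alone points to a property of that sample.

Fifth, quote an ordinary slope wherever r1 is constant within error. Where it rises, I would start by showing the full curve. Compare the candidates at 0.03 mM, multiplying the larger construct's r1 by four for the per-molecule figure.

The odds favour the smaller probe associating into assemblies that tumble more slowly, with loosely held Gd a longer shot. A free-Gd test and diffusion NMR or light scattering should precede any claim about aggregation.

Finally, repeat the dilute comparison in serum at body temperature and your scanner's field, and with the target present if you intend to image bound probe. Use those values to decide whether four chelates justify the cost.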